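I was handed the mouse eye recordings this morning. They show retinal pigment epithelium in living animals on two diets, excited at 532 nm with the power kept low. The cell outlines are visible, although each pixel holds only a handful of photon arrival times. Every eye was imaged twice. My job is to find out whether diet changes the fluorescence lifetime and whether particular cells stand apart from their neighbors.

Ordinarily I would fit a sliding pixel kernel, but such sparse histograms can yield lifetimes that are too short despite a respectable χ². Instead I'll outline whole cells, drop their one-pixel borders, and add up the raw decays inside. Any cell reaching 300 photons gets a maximum-likelihood biexponential fit, with τm = a₁τ₁ + a₂τ₂ and amplitudes summing to one.

I should anticipate τm going up. Pooling may supply enough late photons to reveal the slow tail, though that explanation is untested in the retina. Both diets must therefore go through identical processing, or I could manufacture a dietary effect.

Other labs report mixed results, and I can't assume that mice behave like people. I'll run kernels and cells on the same files and tabulate the paired differences. Since counts and estimator can both matter, I'll also thin the cell decays to kernel-level counts and try a Bayesian refit.

For unusual cells, the separate amplitudes and lifetimes will still be too unreliable. I'll use phasors, averaging cos(ωt) and sin(ωt) over each cell's photons, with ω equal to 2π times the pulse rate.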